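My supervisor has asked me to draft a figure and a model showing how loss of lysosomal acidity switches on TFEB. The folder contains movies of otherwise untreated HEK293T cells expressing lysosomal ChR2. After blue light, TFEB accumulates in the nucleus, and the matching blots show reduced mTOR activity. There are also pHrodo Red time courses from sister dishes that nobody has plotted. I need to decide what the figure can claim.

I cannot assume these lysosomes lost acidity. With V-ATPase running, ChR2 initially acidifies them, yet still inhibits mTOR and sends TFEB into the nucleus. It alkalinises only under pump blockade. I will first plot background-subtracted pHrodo as F/F0, where brightening means acidification and would undercut our model. To test raised pH without drugs, I need lysosomal NpHR3.0 at 594 nm, with pHluorin brightening as confirmation. Whether that moves TFEB is unknown, so I must measure it. For now, the figure can claim only that ChR2 activation relocates TFEB.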